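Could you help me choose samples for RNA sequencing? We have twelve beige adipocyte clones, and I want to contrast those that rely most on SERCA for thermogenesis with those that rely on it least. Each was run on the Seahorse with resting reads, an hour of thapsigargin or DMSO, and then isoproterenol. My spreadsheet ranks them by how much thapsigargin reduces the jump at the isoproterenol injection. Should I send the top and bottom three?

Rebuild the ranking before you send anything. Thapsigargin can lift resting oxygen consumption without altering the stimulated peak. That shortens the jump, so your top clones may simply be those whose resting rate rises most, and you would be sequencing the wrong trait.

1. Plot each clone's complete traces. Extract the rate before thapsigargin (B), just before isoproterenol (D), and at the peak (P).
2. Score each clone from group means as 1 − (P − B)thapsigargin / (P − B)DMSO.
3. List D − B beside that score. Where the jump shrinks but P − B holds, the clone has shown no SERCA dependence. Subtracting drug-only wells would bring the error back.
4. For clones whose P − B does fall, exclude toxicity and confirm with SERCA2 knockdown and 20 μM BAPTA-AM. Check FCCP headroom in low scorers, since a respiratory ceiling could mask an effect.

The evidence for this shift is limited and comes from UCP1-knockout brown adipocytes, so let your own traces show whether beige clones share it. Sequence the extremes only if the new scores differ reproducibly.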